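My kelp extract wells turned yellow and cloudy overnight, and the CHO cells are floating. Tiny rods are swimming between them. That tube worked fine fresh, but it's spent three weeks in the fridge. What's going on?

That's bacterial contamination, most likely from the stored extract. Bacteria acidify the medium, turning it yellow, and kelp extract has plenty of mannitol and other nutrients to let a few stray organisms multiply over three weeks, even at 4 °C.

Disinfect and discard the plate, clean the hood and incubator shelf, and check your stock flask. Antibiotic rescue isn't worth trying, and the run tells you nothing about kelp toxicity.

The pattern of affected wells should identify the source:

1. If only extract wells turned, it's almost certainly the tube. Make a new batch, since filtering the old one would leave endotoxin and other bacterial products behind.
2. If vehicle wells turned too, suspect the water or PBS used for dilutions and replace it.
3. If untreated wells also have rods, replace the medium and other shared reagents. Thaw fresh CHO cells if the stock flask is affected.

To confirm, add the old extract at your usual dose to fresh antibiotic-free medium without cells. Incubate it at 37 °C in a capped tube, away from your cultures, alongside medium alone and medium plus diluent. The culprit will probably cloud overnight, but give it three days.

For the new batch, spin at about 10,000 g for 10 to 15 minutes and pass the supernatant through a 0.22 µm PES filter in the hood. Alginate clogs filters, so dilute viscous extract and prefilter at 0.45 µm. Freeze single-use aliquots at −20 °C, or −80 °C for longer storage, and put one through the same sterility check. If it won't filter, autoclaving is a fallback, though heat can change its activity.

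If your original extract was unfiltered, repeat a short dose range, because filtration may remove some active material.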